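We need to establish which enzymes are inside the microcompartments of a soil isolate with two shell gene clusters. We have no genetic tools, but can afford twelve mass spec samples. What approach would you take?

I'd induce each cluster separately, purify the compartments and identify proteins that enrich with the shells. Spend the twelve samples on two conditions, each with three biological replicates of purified particles and matched lysate.

1. Annotate both clusters to predict their substrates, such as propanediol, ethanolamine or choline. Use the whole genome as your search database, since cargo can be encoded elsewhere.
2. Grow cells on each candidate at about 20 to 50 mM, adding B12 for B12-dependent pathways or growing anaerobically for glycyl radical enzymes. Confirm induction by RT-qPCR.
3. Lyse gently, clear, pellet the particles at about 20,000 g and run a sucrose gradient. Check by SDS-PAGE and negative-stain TEM before submitting anything.
4. Run label-free LC-MS/MS and rank proteins by enrichment over lysate. Good candidates track the shell proteins, while ribosomal and membrane proteins show your background.
5. Test whether candidates are inside by digesting intact and disrupted particles with trypsin, followed by gels or activity assays. Protection only in intact particles supports encapsulation, which co-purification alone cannot establish.

If only one cluster induces, or both always appear together, use triplicates of lysate, untreated particles, digested intact particles and digested disrupted particles instead. Assigning cargo within a mixed population will then need further separation or immunogold labelling, which is also your fallback if the particles won't survive purification.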